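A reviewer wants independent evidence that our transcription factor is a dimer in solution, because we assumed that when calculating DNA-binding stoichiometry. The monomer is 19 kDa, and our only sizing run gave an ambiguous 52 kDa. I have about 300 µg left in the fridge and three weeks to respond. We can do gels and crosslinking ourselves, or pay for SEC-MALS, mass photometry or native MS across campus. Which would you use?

I'd use SEC-MALS. It measures mass independently of shape, so it should tell you whether your 52 kDa peak is an elongated 38 kDa dimer or a 57 kDa trimer.

1. Book it now, and check your stored protein by SDS-PAGE for degradation. Include a nonreducing lane if it has cysteines.
2. Spin the sample and inject about 100 µg, typically 50 to 100 µL at 1 to 2 mg/mL, onto an analytical Superdex 75 Increase or similar. Use your binding buffer if it is compatible, with at least 150 mM salt, and ask for a BSA check.
3. Repeat with about 30 µg if sensitivity allows. A constant mass near 38 kDa across both peaks supports a stable dimer.
4. Spend 20 µg on crosslinking, using 5 to 10 µM protein and 0.1 to 2 mM BS3 in HEPES for 30 minutes, then quench with Tris. This is useful support, though weak evidence alone.

Native MS is the best fallback and needs only tens of micrograms, provided the protein tolerates ammonium acetate. It can also measure the protein-DNA complex, answering the stoichiometry question directly, so reserve some material. I'd skip mass photometry because your dimer is near its lower limit and the monomer is below it.

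In your response, report the concentration at which you measured the mass.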